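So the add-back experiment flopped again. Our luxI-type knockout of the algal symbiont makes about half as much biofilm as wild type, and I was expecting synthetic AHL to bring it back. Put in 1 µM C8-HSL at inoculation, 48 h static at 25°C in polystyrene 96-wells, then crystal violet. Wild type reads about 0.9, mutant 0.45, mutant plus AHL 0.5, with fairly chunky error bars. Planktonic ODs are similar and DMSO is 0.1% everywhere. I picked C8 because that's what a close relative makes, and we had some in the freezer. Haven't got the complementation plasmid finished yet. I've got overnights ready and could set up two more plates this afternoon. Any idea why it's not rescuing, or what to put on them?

My best bet is that C8-HSL is the wrong signal, since even close relatives often differ in chain length or substitution. These are the possibilities, likeliest first:

1. The strain needs another AHL or dose. Wild-type supernatant tests this without your knowing the molecule, provided it contains enough signal.
2. The AHL is not lasting. Lactones open within hours to a day around pH 8, and an old stock may already be weak. Use fresh stock if possible, buffer and redose.
3. The knockout is polar or carries a second mutation. No AHL will fix that, so the plasmid is still worth finishing.

On plate one, give the mutant C8 at 0.1, 1 and 10 µM, plus any other AHLs you can borrow at 1 and 10 µM. Also filter some of today's overnights and add wild-type supernatant at 10 and 30%, with matching mutant supernatant to control for spent medium.

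On plate two, compare your usual medium with medium containing 50 mM MOPS at pH 7. In each, give 1 µM C8 either once or again at about 18 and 30 hours, with matching DMSO additions. Check the final pH in spare wells.

Put wild type, untreated mutant and blanks on both plates, in each medium, with six wells per condition. Fill the outer wells with water and wash by gentle immersion, because evaporation and rough washing cause much of the scatter in crystal violet. Read OD600 before staining.

Rescue by wild-type supernatant alone points to a different signal, while rescue with buffering or redosing points to decay. If nothing works, extract both strains' supernatants with acidified ethyl acetate, try the concentrated extracts as add-backs and compare them by LC-MS to identify the missing AHL.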